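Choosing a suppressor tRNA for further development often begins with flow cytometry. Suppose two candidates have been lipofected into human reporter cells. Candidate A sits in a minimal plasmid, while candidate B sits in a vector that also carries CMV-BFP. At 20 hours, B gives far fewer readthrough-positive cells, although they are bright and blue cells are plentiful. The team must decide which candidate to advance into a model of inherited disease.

The fraction of cells showing readthrough depends on the vector as well as the tRNA. Strong Pol II transcription on the same plasmid, whether tandem or convergent, can shrink the population with Pol III activity severalfold while sparing marker expression and positive-cell brightness. Rejecting B could therefore discard the better tRNA.

Move B into A's minimal backbone, transfect equal copy numbers, and supply BFP separately. Rank the candidates by percentage positive among all live cells, recording brightness separately. Because evidence for this interference is narrow, include B's original vector to test it directly.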